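Getting yeast to make a protein late in a batch, without adding inducer, is the job people give the ADH2 promoter. I read that it performs well in ethanol-grown cells but poorly in minimal-medium cells that reach ethanol by using up their glucose. Restricted protein synthesis is a possible explanation. My takeaway is that present conditions alone don't predict performance.

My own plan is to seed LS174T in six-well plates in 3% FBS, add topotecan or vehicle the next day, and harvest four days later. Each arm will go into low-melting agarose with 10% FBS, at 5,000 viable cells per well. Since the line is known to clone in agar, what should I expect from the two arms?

I am borrowing a reputation earned under one regime for cells that will have come through a poorer one, and shortage can leave a lasting mark. "Clones in agar" is my version of "strong on ethanol". If the vehicle cells falter, any survivor colonies will look like a newly acquired talent.

I should expect nearly bare vehicle wells. Five days at 3% almost abolishes LS174T colonies, for unknown reasons, and 10% in the agar doesn't bring them back. Survivors of a topoisomerase I inhibitor can still form them. Unlike the yeast worker, who can swap promoters, I need a second baseline. I'll add vehicle and drug arms kept in 10% from seeding, and subtract vehicle from treated efficiency at each level. If survivors beat only the 3% control, I'll report increased growth under that condition, possibly a preserved ability.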